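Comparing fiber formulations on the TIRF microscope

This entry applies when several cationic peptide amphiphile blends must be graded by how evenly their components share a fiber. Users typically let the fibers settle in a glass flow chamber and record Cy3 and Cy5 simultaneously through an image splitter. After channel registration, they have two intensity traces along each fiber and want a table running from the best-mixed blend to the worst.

1. Label every monomer with each dye separately, and make every blend in both color assignments. This is the essential control, because assignment can affect the center and shape of the correlation distribution even at 5 mol%, with dyes far from the β-sheet. Optical calibration cannot undo a change in the fibers themselves.

2. Dry the premixed monomers from hexafluoroisopropanol, dissolve them in dilute acid and titrate slowly with base. Work on the circular dichroism (CD) plateau near 220 nm, because lingering micelles skew both CD and exchange.

3. Score each fiber by normalized cross-correlation of its traces at zero offset, and file the assignments separately. Do not grade from images if the swap alters the order or is about as influential as changing blends. The bias has no known general size or sign, so averaging may leave it in place.

4. Collect plateau CD on dye-free blends at several ratios and equal total concentration. Compute θmix − [xθA + (1 − x)θB], using the pure signals and the mole fraction x of A. Segregated components should add up, so a discrepancy outside replicate error suggests mixing. Similar pure signals make additivity uninformative.

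5. Transfer dye-free equimolar blends and pure polymers into D2O at 100-fold dilution, confirming that the fibers withstand it. Sample for mass spectrometry from minutes to days. The monomers must differ in mass so that each can be followed.

6. Fit each fully deuterated fraction to f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), with a denoting the fast population. Monomers sharing an environment tend toward common kinetics. Persistently different kinetics imply segregation, even when both slow down. Among segregated blends containing the same fast monomer, more slowing of it suggests less segregation.

7. Enter only qualitative grades on which CD and exchange agree, since neither measures block length. Add the TIRF order as supporting evidence only when it holds in both assignments and matches those grades.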